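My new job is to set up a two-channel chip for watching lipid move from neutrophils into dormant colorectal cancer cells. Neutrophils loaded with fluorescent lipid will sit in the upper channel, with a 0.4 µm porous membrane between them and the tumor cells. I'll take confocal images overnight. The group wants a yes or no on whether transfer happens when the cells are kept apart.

What would a dark lower channel tell me? Not enough. With these cells, a 0.4 µm insert can show no transfer even though neutrophil-conditioned medium makes the recipients fluorescent. That is only a qualitative finding in one pairing, and I can't assume my membrane will act the same way, but I am building a similar barrier.

So I need a route around it. I'll collect medium from washed, labeled neutrophils and load it, unfiltered, straight into the tumor channel of a second chip. I must remember to leave off the inline filter. Other chips will get the last wash and probe-only medium.

If only the bypass works, I'll split one batch, pass half through the same membrane material, and compare equal volumes and exposures, doing likewise with probe-only medium. Large carriers are a tempting explanation, but just a guess. Dilution or adsorption could do it too.

The bypass could also fool me, because neutrophils die quickly and may shed dye or fragments. I'll check viability and confirm with isotope-labeled fatty acid. I won't answer no on the strength of a dark channel alone.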